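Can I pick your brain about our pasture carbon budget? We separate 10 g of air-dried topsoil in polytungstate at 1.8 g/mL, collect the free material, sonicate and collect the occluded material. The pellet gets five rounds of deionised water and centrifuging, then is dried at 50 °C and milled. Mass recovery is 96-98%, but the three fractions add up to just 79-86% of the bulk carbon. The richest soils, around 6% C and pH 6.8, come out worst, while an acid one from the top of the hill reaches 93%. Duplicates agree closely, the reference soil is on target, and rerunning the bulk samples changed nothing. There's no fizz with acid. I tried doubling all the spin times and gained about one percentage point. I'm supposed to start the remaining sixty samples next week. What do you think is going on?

Most likely the five rinses are removing carbon. Polytungstate loads the pellet with sodium, so washing out the salt probably disperses it and dissolves organic matter. Rich, near-neutral soils tend to release more, and longer spins cannot recover it. Escaping fine colloids come second.

Before starting the sixty:

1. Rerun a rich soil, the acid one and a blank, with and without pellet rinses, keeping each liquid separately.
2. Dry and mill unwashed pellets, then multiply carbon concentration by salt-inclusive mass. Check the reagent for C and N, and clear the salt with your analyst.
3. Filter the liquids at 0.45 µm and measure dissolved organic carbon, diluting the polytungstate heavily. Expect up to 125 mg missing from the richest soil.
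4. If the polytungstate holds much, shorten soaking and report a soluble pool. If filters catch much, flocculate late rinses with calcium chloride and return the solids.

If recovery improves, leave all sixty pellets unwashed. Otherwise rinse minimally and uniformly. If liquid analysis must wait, proceed, recording volumes and freezing aliquots, and don't rescale the fractions to 100%.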